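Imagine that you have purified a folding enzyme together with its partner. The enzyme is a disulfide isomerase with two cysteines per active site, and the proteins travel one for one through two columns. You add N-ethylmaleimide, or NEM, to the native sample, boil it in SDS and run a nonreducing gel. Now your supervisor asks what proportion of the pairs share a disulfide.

What catches a redox biochemist's eye is that second cysteine. The first holds the partner, and the second, the resolving cysteine, is positioned to release it. You added NEM while everything was folded. If that thiol was tucked away, it stayed reactive, and during unfolding it can reach the bond before NEM reaches it. A largely covalent complex can then look largely noncovalent.

Would more reagent or more time help? Expect the same misleading answer, very reproducibly.

So take the attacker away. Mutate the resolving cysteine to alanine, one active site at a time, and treat mutant and wild-type complexes identically. Load equal amounts, divide the nonreduced monomer intensity by the reduced monomer intensity, and subtract from one. If linkage jumps and the adduct runs where it did before, you have implicated that cysteine. Burial itself remains an inference, without a structure behind it.

Give your supervisor three numbers: the molar ratio from a reducing gel, the wild-type linkage labeled "at least," and the mutant linkage, which could include bonds that are ordinarily short-lived.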